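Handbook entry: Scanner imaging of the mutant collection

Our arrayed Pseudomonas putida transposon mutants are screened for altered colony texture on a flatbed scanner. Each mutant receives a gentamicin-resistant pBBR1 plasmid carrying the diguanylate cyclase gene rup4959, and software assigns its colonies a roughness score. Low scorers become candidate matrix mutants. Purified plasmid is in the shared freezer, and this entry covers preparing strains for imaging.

1. Filter-mate each mutant with the E. coli donor and pRK600 helper overnight at 30°C. Electroporation reportedly rearranged such plasmids while conjugation did not, and scanners cannot distinguish cyclase loss from matrix defects.
2. Select on gentamicin plus nitrofurantoin (100 µg/mL), which removes E. coli.
3. Streak at least 50 exconjugants and image after 48 hours, because wrinkling develops late and clones can differ.
4. Sequence plasmids from smooth strains, since the rearrangement evidence comes from one laboratory.
5. Cure, mate again, rescore and complement, so that smoothness is tied to the gene.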